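A genotyper would assume that a mismatch at a primer's tolerant 5′ end is harmless. Yet I read that it can make someone with two alleles appear to carry just one, probably because the mismatched chromosome is copied less efficiently.

Reptile parasitologists get a different surprise. Primers designed for the blood parasite Hepatozoon prefer its relative Schellackia when both are present, giving a clean sequence that hides the intended target. In both cases, expectations from primer design misjudge a contest between templates.

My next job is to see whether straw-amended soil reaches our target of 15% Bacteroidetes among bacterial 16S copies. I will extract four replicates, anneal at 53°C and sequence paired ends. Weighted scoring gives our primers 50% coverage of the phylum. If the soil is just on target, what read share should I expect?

I too am judging competing templates from a paper match, when their shares depend on relative copying. My phyla correspond to the alleles or parasites, but with so many rivals I cannot name the winner. If I assumed a deficit and got an excess, I could pass a soil that falls short.

The reads could land on either side of 15%, because a phylum predicted to be poorly covered can be overrepresented, for reasons still unsettled. I will measure Bacteroidetes and total bacteria by qPCR in those four extracts and test the read share against that fraction both ways. I will also set plain mismatch counts beside the weighted scores, as they may fit the reads better.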